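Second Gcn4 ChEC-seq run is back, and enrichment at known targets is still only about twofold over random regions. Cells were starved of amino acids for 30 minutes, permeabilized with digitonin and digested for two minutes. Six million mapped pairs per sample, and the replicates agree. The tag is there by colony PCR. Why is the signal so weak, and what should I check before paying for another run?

Two minutes of digestion is my first suspect. Gcn4 is strongly induced by starvation, and its specific sites are cut within seconds of adding calcium. With longer digestion, cutting accumulates across accessible chromatin and flattens the enrichment. Six million pairs is plenty for yeast, so more depth won't help. Try 0, 10, 30, 60 and 120 seconds, pipetting each aliquot straight into waiting stop buffer, and lower the temperature if cutting is too fast to catch.

The next possibility is too little functional fusion, since colony PCR only shows integration. Sequence the junction and blot for the tag before starvation, after starvation and after your washes. Gcn4 turns over rapidly when amino acids return, so harvest quickly and avoid rich medium. Also compare ARG1 or HIS4 induction with the untagged parent by RT-qPCR. If neither strain responds, try sulfometuron methyl at about 0.5 to 1 µg/ml for an hour in medium lacking isoleucine and valine. If only the parent responds, retag with a longer flexible linker.

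The analysis could also be hiding good signal, and that costs nothing to check today. Average the fragment ends around Gcn4 motifs in known targets, looking separately at fragments under about 100 bp. Sharp cuts flanking a protected motif mean that the fusion works and broad windows or background are diluting it. Strong cutting at unrelated promoters supports overdigestion. Little structure anywhere suggests poor cutting, so check the protein and confirm that most digitonin-treated cells take up trypan blue. If short fragments are missing altogether, review your bead ratios.

I'd pay for sequencing again once you see induced, full-length protein and calcium-dependent release of small fragments. Make it a shallow pilot of the early time points, with unstarved cells and a starved free MNase control. If that stays flat, ChIP-qPCR at ARG1 will tell you whether the fusion binds at all.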